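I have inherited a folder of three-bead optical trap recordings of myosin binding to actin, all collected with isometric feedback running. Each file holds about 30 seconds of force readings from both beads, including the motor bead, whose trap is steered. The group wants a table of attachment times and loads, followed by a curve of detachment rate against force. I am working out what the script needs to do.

These signals come from beads that move together until myosin binds and lowers their covariance. With feedback on, covariance can also rebound for a few milliseconds during an attachment, even reaching the unbound level. If I call that release, I add false detachments to the true rate, proportionally hurting slow rates most and flattening the load dependence. I also underestimate early fragments' forces by subtracting a baseline taken under load. So I must rejoin fragments before filtering or measuring.

First, I'll calculate sliding covariance with the shortest window that separates the states, usually 8–15 ms, and fit two Gaussians to each file's values.

Second, I'll find passages from the unbound mean to the bound mean and back, refining their edges with the threshold that minimizes overlap.

Third comes the step that matters most. I'll examine every gap and merge its neighbors only if it is shorter than twice the window and motor-bead force does not return to baseline. Nearby long unbound stretches give me that baseline and its noise. I need both tests, since timing alone would swallow real rapid rebindings.

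Fourth, I'll drop events still shorter than the dead time of two windows and include that cutoff in the rate fits.

Fifth, I'll average motor-bead force from 2 ms after binding to 2 ms before final release, then subtract the baseline after that release. I can try a 4 ms delay, provided force has relaxed by then on our instrument.

The evidence comes from cardiac myosin, the spikes' cause and frequency are unsettled, and the gap limit is a working rule. I'll therefore overlay merged events on force, report the fraction merged, and refit without merging and with other limits. Events near zero force need inspection, and slow feedback could disguise real rebinding. If my traces contain no interruptions, I can skip merging.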